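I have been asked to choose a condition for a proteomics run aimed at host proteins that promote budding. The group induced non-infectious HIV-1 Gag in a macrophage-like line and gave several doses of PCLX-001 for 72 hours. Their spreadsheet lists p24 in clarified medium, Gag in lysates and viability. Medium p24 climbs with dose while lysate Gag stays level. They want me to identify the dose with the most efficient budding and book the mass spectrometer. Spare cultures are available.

The compound inhibits N-myristoyltransferase, and the p24 was measured in unfractionated medium. Gag needs myristate to bud, so I doubt these extra counts are particles. Unassembled Gag can apparently leave cells in soluble form, and the ELISA detects it too. Total p24 can roughly triple while particle release becomes undetectable. Ranking by medium p24 over lysate Gag could therefore send our most strongly blocked cells for proteomics as our best producers.

I need a particle measurement before choosing anything.

1. I will find doses that reduce incorporation of a clickable myristate analog without lowering viability. Dying cells release Gag, and a mere doubling of dose can cross into toxicity.
2. I will clear fresh medium from each dose and its matched vehicle at 3,000 g for 10 minutes, keeping an aliquot for ELISA. That column will be headed "total supernatant p24".
3. I will spin the rest through 20% sucrose at roughly 120,000 g for one hour at 4°C, then blot equal proportions of every pellet, along with the lysates.
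4. I will divide treated by vehicle values for total, pelleted and cellular Gag. Relative budding efficiency is the pellet ratio divided by the cellular ratio.
5. For any empty pellet, I will spike treated medium with vehicle medium and check that the band returns. Adding 1% NP-40 to vehicle medium before spinning will test whether pelleting depends on membranes.

If the total rises, the pellet falls and cellular Gag holds, I will report blocked assembly with soluble release, and the proteomics question must change. The drug also affects host proteins, which complicates any hits.

The expected rise comes from one engineered line, and soluble release is an inference with no known route. I can check ours by assaying the layer above the cushion. The booking can wait for those pellets.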